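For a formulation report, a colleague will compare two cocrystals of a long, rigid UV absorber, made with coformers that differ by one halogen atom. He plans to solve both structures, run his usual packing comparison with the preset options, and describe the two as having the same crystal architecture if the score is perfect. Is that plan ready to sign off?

Most people would start with Mercury's 15-molecule overlay or XPac's dimensionality, but neither alone proves isostructurality.

The reason is understood and follows from geometry. A small cluster of very anisotropic molecules can lie wholly in one double layer, so it never samples the stacking. Alternate molecules can themselves repeat in three dimensions, so XPac can report 3-D similarity despite differences between them and the next matched ones. How frequently either misleads is unsettled. That doesn't alter the advice, because he needs to see what matched in this particular pair.

He should run default XPac on corresponding cores and check that all molecules, coformers included, are accounted for. He should then display a 20-molecule Mercury overlay, allowing molecular differences at 20% and 20°, and expand to 30 if it stops within a double layer.

The approach is workable for single-component chalcones. Its performance on cocrystals isn't established, so he should also compare sizes 15, 20 and 30 at constant tolerances beside a known isostructural pair.

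Sign off once XPac leaves nothing out and the overlay stays complete, with visible superposition beyond the double layer. For clear differences, report only the common layer or subset.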